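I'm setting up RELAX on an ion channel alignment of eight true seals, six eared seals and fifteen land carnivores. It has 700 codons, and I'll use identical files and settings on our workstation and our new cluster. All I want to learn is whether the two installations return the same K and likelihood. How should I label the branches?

The obvious labelling puts two families under one estimate, and combining parts can erase their differences. An enzyme that shifts into one patch of a fly cell looks constant when averaged over the whole surface. In seals, a pooled K can even indicate intensification while one family is relaxed, so biological claims need separate family tests.

That may happen in your alignment, but it would affect both machines equally, and you're asking only whether they agree. Label all pinniped branches as test and the land carnivores as reference. Run that job on each installation with the same random seed, check that it repeats on each, and compare K and log likelihood within numerical tolerance.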